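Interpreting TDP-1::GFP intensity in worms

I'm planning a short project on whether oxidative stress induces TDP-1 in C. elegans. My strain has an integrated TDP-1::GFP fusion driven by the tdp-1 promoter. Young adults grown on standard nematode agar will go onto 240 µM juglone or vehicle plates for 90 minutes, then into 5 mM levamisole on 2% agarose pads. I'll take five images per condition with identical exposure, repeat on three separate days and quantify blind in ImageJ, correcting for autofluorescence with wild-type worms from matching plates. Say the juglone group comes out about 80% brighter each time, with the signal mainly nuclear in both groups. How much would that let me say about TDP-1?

A worm placed on juglone begins absorbing a compound that generates superoxide and consumes thiols. Stress signalling starts within minutes, and ninety minutes allows some new protein to be made and to become fluorescent, although the newest GFP will still be dark. Reduced degradation could also contribute to accumulation.

Could the worm simply brighten any GFP transgene? That would require nearly doubling fluorescence nonspecifically in an hour and a half. Oxidative stress tends to restrain general translation, and juglone offers no obvious way to make existing GFP brighter. Stress can increase gut autofluorescence, but the matched wild-type worms account for that, and gut granules would not produce a nuclear pattern. A general effect of this size is therefore unlikely.

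The worm is then moved into levamisole, contracts and waits on the pad. Its stress signalling may begin to subside, but accumulated fusion protein should persist well beyond the minutes needed for imaging. Vehicle worms experience the same handling, so with similar mounting times this should not create an 80% difference.

The result would support the conclusion that acute juglone exposure raises TDP-1::GFP levels by about 80%, with the protein remaining mainly nuclear. That is reasonable reporter evidence that oxidative stress induces TDP-1. It would not distinguish increased transcription from increased translation or stability, show that TDP-1 is protective, or establish the same fold change for the native protein. Measuring endogenous tdp-1 mRNA and protein would be the natural next step.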